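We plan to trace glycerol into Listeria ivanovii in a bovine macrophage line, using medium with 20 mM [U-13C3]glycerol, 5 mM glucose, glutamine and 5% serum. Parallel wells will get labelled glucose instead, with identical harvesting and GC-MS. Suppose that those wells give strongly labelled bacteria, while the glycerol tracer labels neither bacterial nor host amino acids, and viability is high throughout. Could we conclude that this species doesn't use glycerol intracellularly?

Too little bacterial material would be the usual objection, but a strong signal from identically processed wells would dispose of that.

What those wells can't test is whether a different compound gets across the host. One nutrient can close a cell's door to another, so a control using the dominant nutrient may work beautifully while the real tracer stays outside.

Your blank host fraction would point that way: you would have no evidence that glycerol ever reached the bacteria. For Listeria in J774A.1 macrophages, even 2.5 mM glucose can erase glycerol labelling from both fractions of a healthy culture, probably through an effect on uptake. The evidence is narrow, but enough to make a false negative plausible in your line.

You would have to report that outcome as uninformative. To get an answer, run the glycerol tracer with and without glucose, including a wild-type Listeria known to use it. Grow the macrophages normally, then wash the withdrawal wells at infection and give them glucose-free medium with 20 mM labelled glycerol and 2 mM glutamine. Allow only about six hours, and check viability and bacterial counts. A negative for your species becomes meaningful when the host and reference strain are labelled under those conditions.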